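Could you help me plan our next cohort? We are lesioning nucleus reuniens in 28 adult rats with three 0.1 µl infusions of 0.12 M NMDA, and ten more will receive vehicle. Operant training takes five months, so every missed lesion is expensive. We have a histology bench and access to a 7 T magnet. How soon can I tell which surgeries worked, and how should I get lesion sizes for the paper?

Collect T2-weighted images one hour after infusion, when the signal is largest. A distinct bright patch predicts success, whereas a vehicle-like trace suggests failure. Experience elsewhere is mixed, so validate an exclusion threshold against histology in a few pilot rats first.

Don't publish that patch as lesion size, because it averages around five times too large and varies widely. Instead, stain every fourth 40 µm section for NeuN and multiply the total neuron-free area by 0.16 mm. With low-magnification cresyl violet, glia blur the boundary, and by five months you could miss well over half.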